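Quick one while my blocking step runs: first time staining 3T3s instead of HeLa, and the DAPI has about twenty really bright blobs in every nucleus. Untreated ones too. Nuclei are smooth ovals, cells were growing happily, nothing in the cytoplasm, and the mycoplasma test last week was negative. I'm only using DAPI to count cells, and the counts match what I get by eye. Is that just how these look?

Yes, that's just how they look. 3T3s are mouse cells, and the bright blobs are chromocentres, clusters of pericentromeric heterochromatin packed with the AT-rich major satellite DNA that DAPI binds especially well. Twenty or so per nucleus is normal. Human cells don't form such prominent clusters, which is why your HeLa nuclei looked more even.

Your counts match by eye, so carry on as you are. If the software ever starts splitting one nucleus into several, add a little Gaussian blur before thresholding and set a minimum object size well above that of a single blob.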